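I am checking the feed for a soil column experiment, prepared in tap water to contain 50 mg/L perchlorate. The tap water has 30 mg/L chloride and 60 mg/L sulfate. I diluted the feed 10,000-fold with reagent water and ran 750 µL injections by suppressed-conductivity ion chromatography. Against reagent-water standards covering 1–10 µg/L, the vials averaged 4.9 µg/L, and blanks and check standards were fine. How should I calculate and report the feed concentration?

Most people would multiply by the dilution factor, and that is correct here: 4.9 µg/L × 10,000 gives 49 mg/L. Report it with your normal uncertainty.

Undiluted tap water can make perchlorate near 1 µg/L read 30–50% low, because the peak sits on the major anions' tail. Bigger injections and lower levels aggravate this. Your dilution leaves only 3 µg/L chloride and 6 µg/L sulfate, so no correction or cleanup is needed. Reports of that bias are inconsistent, so check a low spike if you ever analyse undiluted water.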